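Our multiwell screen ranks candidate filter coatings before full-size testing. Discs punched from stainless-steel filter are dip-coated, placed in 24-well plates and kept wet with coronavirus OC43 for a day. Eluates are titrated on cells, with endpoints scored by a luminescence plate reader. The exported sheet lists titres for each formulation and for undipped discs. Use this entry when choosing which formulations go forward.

1. Include at least three disc-free plastic wells with matching inoculum, cover, timing and elution. Undipped steel can depress OC43 recovery by four or five log in a wet day, making useful formulations look like failures.

2. Elute extra undipped discs immediately, because measuring decay requires a starting value.

3. Subtract mean log titres per cm² to separate the losses. Start minus plastic gives decay, plastic minus undipped gives substrate activity, and undipped minus coated gives improvement over steel. Plastic minus coated is a non-standard measure of the whole disc, metal included.

4. Reject nothing for a low score while undipped discs read far below plastic, since activity may be masked. If both approach the detection limit, shorten contact.

5. When steel is active, dry 75 µL uncovered on 2.5 cm squares and plastic in the cabinet for about three hours, then elute and titrate. Brief drying can remove the steel's effect. Rank formulations once undipped steel agrees with plastic.

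6. Recheck every new virus or filter stock, because the supporting evidence covers only one material.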